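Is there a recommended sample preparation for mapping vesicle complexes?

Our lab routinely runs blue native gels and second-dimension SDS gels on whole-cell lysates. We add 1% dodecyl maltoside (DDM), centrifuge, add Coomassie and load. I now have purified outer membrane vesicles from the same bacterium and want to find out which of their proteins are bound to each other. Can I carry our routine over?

Best answer: Add a wash before the Coomassie by diluting the cleared extract about tenfold in native buffer with 0.5% DDM and reconcentrating it on a 100 kDa ultrafilter. For instance, take 300 µl up to 3 ml and back to 300 µl. Use regenerated cellulose, work cold, and start with brief spins near 3,000 × g, mixing gently in between. Then measure protein afresh and add 1 µl of 5% G-250 per 40 µl as you are about to load.

A routine that suits lysates can leave vesicle proteins so smeared that you cannot see which ones line up. The suspected culprit is their abundant lipid, which neither a clearing spin nor a desalting column is likely to remove once it is solubilised. Avoid substituting a 30 kDa filter, as it would hold back the detergent micelles.

This advice rests on gel appearance in a narrow range of bacteria. Try your sample with and without the wash at equal loading, and check that proteins you care about have not escaped into the flow-through.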